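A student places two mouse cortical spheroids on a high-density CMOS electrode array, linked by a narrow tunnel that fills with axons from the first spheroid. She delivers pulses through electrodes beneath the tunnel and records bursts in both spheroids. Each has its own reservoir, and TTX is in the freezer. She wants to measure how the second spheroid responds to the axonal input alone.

**How do these bursts arise?** Stimulated axons conduct both ways, so the first spheroid also bursts and sends additional input to the second.

**How should she quiet the first?** She should give it CPP and CNQX, 50 µM each, keeping the second reservoir about 2 mm higher. These block excitatory synapses but spare conduction, whereas TTX may enter the tunnel despite counterflow and disable the stimulated axons.

**What shows success?** After 20 minutes, evoked bursts should disappear in the first spheroid and persist in the second. Spontaneous firing cannot show that the tunnel still conducts.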